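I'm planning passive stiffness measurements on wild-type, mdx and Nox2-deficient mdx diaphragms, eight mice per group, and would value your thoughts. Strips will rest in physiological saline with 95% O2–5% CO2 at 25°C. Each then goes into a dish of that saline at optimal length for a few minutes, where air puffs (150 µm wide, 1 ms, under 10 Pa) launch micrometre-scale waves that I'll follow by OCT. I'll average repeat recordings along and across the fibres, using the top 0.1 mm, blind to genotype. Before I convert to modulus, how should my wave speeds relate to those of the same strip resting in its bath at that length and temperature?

Your dish and bath share the same saline and muscle length, so the question is what else the move changes. I first considered injury or hypoxia, because contracture would stiffen fragile mdx fibres preferentially and would not cancel between groups. However, 10 Pa is roughly ten thousand times below the stress of an active contraction, micrometre displacements impose tiny strains, and ordinary OCT illumination causes negligible heating. A thin, resting strip at 25°C uses oxygen slowly, and the top 0.1 mm is its best-supplied layer. A few minutes should do no harm, and drifting a degree or two towards room temperature should barely alter passive stiffness.

The other possible difference is the fluid around the strip. Waves in a thin sheet involve its whole thickness and the adjacent saline, even when you analyse only the top. An exposed upper face carries less fluid and can give speeds roughly 10–20% above those under deep immersion, without any change in the muscle. That is a boundary condition for your modulus model, so keep the saline level consistent and record thickness by OCT, since mdx strips may be thicker and geometry will not cancel exactly.

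For equivalent immersion, your speeds should closely match those of the same strip resting in its bath, both along and across the fibres and in all three genotypes. You can treat them as readings from living, passive, undamaged muscle, and account for thickness and fluid contact when you convert to modulus.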